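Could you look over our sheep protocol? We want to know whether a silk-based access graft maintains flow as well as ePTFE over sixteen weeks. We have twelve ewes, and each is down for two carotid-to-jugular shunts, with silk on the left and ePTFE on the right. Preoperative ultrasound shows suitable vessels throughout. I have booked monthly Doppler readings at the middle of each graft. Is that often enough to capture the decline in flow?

I would change the allocation before the schedule. Your layout puts both jugulars at risk, and they drain the head. In goats, engineered and ePTFE grafts alike can narrow the venous outflow in roughly a month. When that happens on both sides, the brain can swell and the animal may have to be euthanized.

Give each ewe a single shunt and leave her other jugular alone. Randomize six to each material, with three on the left and three on the right. You lose the pairing, so regard this as feasibility work. The grafted vein can still narrow.

Scan weekly, covering the graft, its venous junction and both jugulars. If both veins narrow, get prompt veterinary review and scan more often, even if the ewe looks well and flow is good. Dullness, head swelling, head pressing, unsteadiness, blindness or seizures need emergency care.

The goat evidence is thin and mixed, and sheep may have different collateral drainage. Check by following your first few ewes beyond four weeks and examining the brain after any early death.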